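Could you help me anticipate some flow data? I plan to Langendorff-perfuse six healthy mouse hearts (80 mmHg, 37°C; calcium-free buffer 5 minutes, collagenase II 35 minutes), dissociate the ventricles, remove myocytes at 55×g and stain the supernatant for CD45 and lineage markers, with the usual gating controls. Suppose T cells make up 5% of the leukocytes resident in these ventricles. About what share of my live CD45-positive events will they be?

Expect about 5%, perhaps a point or two higher.

The early perfusion flushes out most circulating blood, so blood lymphocytes should add little. Delivering collagenase through the coronary vessels then digests the tissue fairly evenly, and a brief 55×g spin pellets the large myocytes while leaving most leukocytes in suspension. You will lose cells along the way, but losses shared by all leukocytes cancel out of a percentage.

The one thing that could shift the share is poorer recovery of macrophages, which dominate the resident population and cling to matrix more than T cells do. As a rough illustration, if they make up 70% of leukocytes and you lose an extra quarter of them, T cells rise from 5% to about 6%. To reach 10%, you would need to lose around 70% of the macrophages selectively, which is unlikely with a well-digested heart.

Gate T cells as CD3-positive events among live CD45-positive singlets, and expect the six hearts to scatter by a few percentage points.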